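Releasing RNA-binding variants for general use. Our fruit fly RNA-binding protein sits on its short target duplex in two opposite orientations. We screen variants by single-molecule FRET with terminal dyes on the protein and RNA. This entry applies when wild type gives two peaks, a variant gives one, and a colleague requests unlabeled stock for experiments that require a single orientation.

1. Withhold the "single orientation" designation. Terminal dyes can selectively weaken one orientation, exaggerating a mild mutation even though wild type displays both. That orientation may dominate unlabeled stock.
2. Assay the variant complex with and without dyes by a validated nonfluorescent orientation readout, such as pulling. Wild-type controls alone miss interactions between dye and mutation.
3. Calculate f/(1−f) for each sample, where f is the targeted orientation's fraction. The labeled-to-unlabeled ratio reveals the dyes' contribution.
4. Record the unlabeled fraction on the stock, because your colleague will use that material.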